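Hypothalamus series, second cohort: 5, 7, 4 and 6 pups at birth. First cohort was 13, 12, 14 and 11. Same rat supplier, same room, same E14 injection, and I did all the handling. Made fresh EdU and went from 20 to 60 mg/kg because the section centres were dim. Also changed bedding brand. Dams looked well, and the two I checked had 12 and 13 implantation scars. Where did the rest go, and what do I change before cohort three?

They most likely died after the injection and were resorbed, because 60 mg/kg EdU was too toxic. It damages cells over subsequent divisions, and even one dose above roughly 25 mg/kg can shrink rat litters. The scars show normal implantation in those two dams, and fetuses can die while the mother looks well. Some may also have been stillborn and eaten. Bedding is a distant second, but switch back since it's easy.

Return to 20 mg/kg, which is enough for clear labelling, and check the new stock's calculation in case the dose was higher still. Run one or two dams first and weigh them daily. If litters stay small, compare a fresh EdU lot at 10 mg/kg with saline alone and count resorptions at E20. BrdU at 50 mg/kg is your fallback.

Dim centres with bright edges point to poor penetration of the click reagents, which more EdU won't fix. On spare cohort one sections, permeabilise free-floating in 0.5% Triton for one to two hours, then react for an hour with rocking in plenty of cocktail. Add the ascorbate last, use it within 15 minutes, and repeat with a fresh mix if needed. A confocal z-stack will show whether the signal is even. If it isn't, cut at 20 to 30 µm.

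Don't pool cohort two with the others, as that dose may have altered neurogenesis in the survivors, and let your vet know about the losses.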